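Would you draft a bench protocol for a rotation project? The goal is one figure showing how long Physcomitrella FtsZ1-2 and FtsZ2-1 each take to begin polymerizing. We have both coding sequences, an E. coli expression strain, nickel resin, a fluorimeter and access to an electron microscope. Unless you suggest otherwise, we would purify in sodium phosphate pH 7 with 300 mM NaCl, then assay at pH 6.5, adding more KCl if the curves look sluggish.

When purified from E. coli, these two moss proteins aggregate at neutral or acidic pH and at higher salt, and aggregates scatter light as filaments do. Your buffers would precipitate them, and extra KCl would make matters worse. Keep them alkaline and low in salt throughout. Sodium inhibits both, so set every pH with KOH.

1. Clone each without its predicted targeting peptide, which is 86 residues for FtsZ1-2 and 42 for FtsZ2-1. Add a cleavable N-terminal His₆-SUMO tag.

2. Express by autoinduction at 22–25 °C. Both can form inclusion bodies, so look for your protein in the soluble fraction.

3. Lyse and capture on nickel in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol.

4. Cleave the tag at pH 9.5 with 0.5 mM GDP present. GDP and glycerol both stabilize the proteins. Separate away the tag and protease.

5. For each protein, try two final versions of that buffer, pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl. Centrifuge, and keep the one leaving more in solution.

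6. Bring the protein to 7.5 µM in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Take a baseline at 350 nm and 25 °C.

7. Add 2–5 mM GTP, using the same amount for both proteins. Expect each to lag, and time the delay to where the tangent at the steepest rise crosses the baseline.

8. Prepare negative-stain grids with and without GTP, and confirm that only the former carry filaments.

9. Before using any other buffer or construct, spin an aliquot without GTP and measure what remains dissolved, then compare scattering with GTP and GDP.

This recipe produces filaments of both proteins, although the timing need not match that in a chloroplast. Make the figure under these conditions and put the pH in its legend.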